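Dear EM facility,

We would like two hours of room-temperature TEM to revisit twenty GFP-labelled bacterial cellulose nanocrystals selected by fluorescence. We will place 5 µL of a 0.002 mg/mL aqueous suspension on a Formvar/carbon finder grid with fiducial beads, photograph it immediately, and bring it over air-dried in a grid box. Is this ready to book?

Dear colleagues,

Your selection is made before the water has gone, and nothing secures the selected objects. During evaporation, surface tension pulls loose particles along separate paths, often into clusters. We could find your squares and spend the session photographing the wrong crystals. The beads would align the frames without telling us where each crystal went, and selecting from a dried grid would leave you little GFP signal.

Please make one change before booking, and deposit the crystals in 1% gelatin. They will stay spread out, fluorescent and where you mapped them, and we can see them through it. Add about 50 µL of your suspension to an equal mass of 2% gelatin, incubate at 45 °C for 15 minutes, and cool to room temperature. Load your 5 µL, blot after 2 minutes, and photograph promptly. Bring the grid dry, unwashed and unstained, with images showing each target's neighbours so that we can confirm the matches.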